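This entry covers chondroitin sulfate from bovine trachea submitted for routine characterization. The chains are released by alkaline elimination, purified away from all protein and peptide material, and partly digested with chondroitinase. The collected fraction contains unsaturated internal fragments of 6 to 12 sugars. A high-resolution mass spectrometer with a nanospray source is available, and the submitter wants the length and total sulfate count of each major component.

Most people would start in negative mode, and here they should. That choice causes trouble when the sugars remain on a peptide that needs identifying, because negative mode sequences peptides poorly and polarity switching costs cycle time. For such glycopeptides, one gentle positive run can supply the peptide from fragments and the sulfate count from the precursor. This fraction contains no peptide, so proceed as usual.

1. Desalt the sample, because sodium adducts divide the signal among several peaks.
2. Spray in negative mode, because free sulfated sugars readily form anions.
3. Keep source activation low, because collisions can remove sulfate.
4. Convert each intact ion to its neutral monoisotopic mass M, correcting for adducts so that compositions can be compared.
5. Calculate s = (M − 379.1115n)/79.9568 for n disaccharides. Accept the composition with a whole number of sulfates, s, that matches within 10 ppm.
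6. Run a known sulfated standard under the same conditions, because unexpected peaks 79.9568 Da lighter can reveal a source that is too harsh.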